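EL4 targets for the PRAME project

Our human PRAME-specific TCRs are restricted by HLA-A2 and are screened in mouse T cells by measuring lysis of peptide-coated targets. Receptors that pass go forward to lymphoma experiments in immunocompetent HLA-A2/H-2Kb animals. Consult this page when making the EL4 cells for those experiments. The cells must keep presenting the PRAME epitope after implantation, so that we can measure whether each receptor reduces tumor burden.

The customary single-chain trimer uses Y84A or a disulfide trap, but with mouse β2m either can leave this chimera completely nonstimulatory.

1. Link the epitope, human β2m and the chimeric heavy chain, because mouse β2m may destabilize the human domains.
2. Preserve Y84 and add H74L (mature numbering). Altering position 84 may impair presentation, whereas H74L reportedly steadies peptide binding.
3. Require a proven TCR to distinguish this construct from an irrelevant-epitope version before implanting. The design is the best supported available, but evidence is thin and the decisive change remains unidentified.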